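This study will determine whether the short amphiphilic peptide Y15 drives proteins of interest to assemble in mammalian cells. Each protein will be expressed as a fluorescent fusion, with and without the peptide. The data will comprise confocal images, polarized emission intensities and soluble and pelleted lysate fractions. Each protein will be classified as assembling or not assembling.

No protein will be classified as negative from a construct ending in Y15, because that position can weaken assembly. The primary analysis will use N-terminal Y15, or Y15 followed by HA where C-terminal attachment is necessary. As evidence for this preference is limited, both layouts will be checked against an expression-matched, tail-free fusion.

Assembly will be defined as reduced anisotropy relative to untagged protein, confirmed by pelleting. Puncta will be scored separately, since they apparently also require cargo oligomerization, and counting them alone could miss clustered monomeric fusions.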